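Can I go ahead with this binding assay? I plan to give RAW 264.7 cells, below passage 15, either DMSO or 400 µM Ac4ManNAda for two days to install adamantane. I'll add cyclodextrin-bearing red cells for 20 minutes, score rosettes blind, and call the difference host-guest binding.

Best answer. Your subtraction assumes that living cells ignore the reagent that makes them measurable. Such reagents often have effects of their own. Proteasome inhibitors, used to save a protein for pull-downs, can reduce its association with a real partner. If your label makes macrophages stickier, the extra rosettes will inflate your binding estimate.

At that dose, the label does activate RAW cells by itself. Expect more CD11b, with CD86 and F-actin near lipopolysaccharide-induced levels, but no nitric oxide, so a Griess test will miss it. The likely culprit is adamantane, whose soluble derivatives partly reproduce activation whereas the sugar ManNAc doesn't.

First check those markers with amantadine (up to 800 µM), fivefold ManNAc and dose-matched Ac4ManNAc alongside your two groups. Then score recognition within one labeled batch, subtracting rosettes with plain red cells from those with cyclodextrin-bearing ones.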